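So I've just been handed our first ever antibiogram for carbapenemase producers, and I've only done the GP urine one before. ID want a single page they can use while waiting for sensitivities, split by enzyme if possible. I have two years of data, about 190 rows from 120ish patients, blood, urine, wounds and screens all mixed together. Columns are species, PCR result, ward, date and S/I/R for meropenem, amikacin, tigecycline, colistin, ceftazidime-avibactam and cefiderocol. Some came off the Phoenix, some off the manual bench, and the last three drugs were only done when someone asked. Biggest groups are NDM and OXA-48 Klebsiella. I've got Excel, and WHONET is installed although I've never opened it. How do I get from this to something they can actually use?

I'd use Excel at this size, leaving WHONET for annual updates. Get patient IDs and specimen types, remove screens, sort by date, and keep the first isolate per patient, species and enzyme.

Pivot both years into rows for NDM Klebsiella, OXA-48 Klebsiella and others, keeping dual producers separate. Show percent susceptible and number tested for each drug. Below 30 tested, give counts only, such as 8/11. Under EUCAST, count I as susceptible at increased exposure.

Pool Phoenix and manual results if breakpoints match, but accept colistin only from broth microdilution. Cefiderocol discs can greatly overcall resistance in NDM producers, so confirm every resistant or uncertain zone by iron-depleted microdilution, or label that figure a provisional, disc-only lower estimate. Flag the three on-request drugs as probably biased towards resistance, or fill the gaps from frozen isolates.

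Footnote that NDM confers ceftazidime-avibactam resistance unless aztreonam is added, meropenem can mislead with OXA-48, and tigecycline is poor for blood and urine. Have ID review the draft.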